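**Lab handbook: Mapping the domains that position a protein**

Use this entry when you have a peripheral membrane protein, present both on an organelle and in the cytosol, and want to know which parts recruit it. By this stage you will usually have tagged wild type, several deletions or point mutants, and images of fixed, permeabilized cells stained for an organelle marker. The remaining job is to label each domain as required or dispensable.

Base that decision on the organelle's share of total fluorescence in living cells. Processing can wash out soluble protein, leaving a small bound remnant that looks like normal targeting, even while other mutants look dispersed. It can also erase real targeting.

1. Express fluorescent constructs at similar, near-endogenous levels, because excess protein can swell the cytosolic pool.
2. Label the organelle independently, so that you can find it when targeting fails. For the Golgi, apply 1 µM BODIPY TR ceramide complexed with BSA for 30 minutes at 37°C, wash, and chase for 30 minutes.
3. Take live confocal images at 37°C. Capture dim cytosol without saturating the organelle, since both enter the calculation.
4. Mask the organelle from the marker alone to avoid bias, starting at the image mean plus five standard deviations. Outline cells using the protein channel's mean. Inspect, adjust, and apply one rule throughout.
5. Subtract background, which would distort the sums, and calculate **percent targeted = 100 × summed protein fluorescence in the mask / summed whole-cell fluorescence**. Cover variability with 20–30 cells per construct across independent transfections.
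6. Compare with wild type, whose share may be small, and free fluorescent protein, which estimates overlapping cytosol. A low value does not prove zero binding.
7. Image every construct after processing too. Evidence is limited and differs between labs, so check which error, if any, affects yours. Extraction matters much less for integral membrane proteins.
8. Test function with the endogenous protein inactivated, so that it cannot cover a defect. For example, score organelle structure and secretion using inhibitor-resistant constructs. Crude membrane pellets are no substitute, because poorly targeted mutants can still pellet.

Until you have live data, write: "The construct is detectable at the organelle [or looks dispersed] after fixation; whether the domain is required for efficient targeting remains unresolved."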